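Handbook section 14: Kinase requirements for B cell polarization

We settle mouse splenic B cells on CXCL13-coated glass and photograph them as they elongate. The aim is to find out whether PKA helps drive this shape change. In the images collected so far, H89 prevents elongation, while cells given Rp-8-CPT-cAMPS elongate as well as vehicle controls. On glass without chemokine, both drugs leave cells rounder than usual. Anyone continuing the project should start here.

Most people would first trust the more selective drug and look up what else H89 inhibits. That can discard a real role for PKA. H89 competes with ATP, but the Rp compound competes with cAMP, so roughly IC50 = Ki × (1 + [cAMP]/Ka). Ki is its inhibition constant, and Ka is the cAMP level giving half-maximal activation. A dose sufficient at rest may be overwhelmed after stimulation.

1. **Lower the chemokine first.** Hold the antagonist at 200 µM for 30 minutes and dilute CXCL13, including a three- to fourfold reduction. Use a dose at which vehicle cells still clearly elongate. Weaker stimulation may let the antagonist compete. Soluble ligand needs a separate titration.

2. **Give every treatment a chemokine-free control.** At about five minutes, calculate roundness as 4 × area/(π × major axis²). Compare chemokine-induced changes, because the drugs shift the starting shape.

3. **Record cAMP and PKA biosensors.** Image every ten seconds after adding soluble ligand. Gi coupling cannot tell you which way cAMP moves: CXCL12 rapidly raises it in CEM T cells, partly through calcium. Check calcium dependence with BAPTA-AM (20 µM, 30 minutes). Forskolin is no substitute for chemokine, since its signal is large and sustained.

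4. **Try cell-permeant Ht31 at full stimulus.** Use 20 µM for one hour alongside its inactive control. It displaces type II PKA from anchoring proteins, so cAMP cannot outcompete it.

5. **Require agreement.** Credit PKA when activation precedes elongation, the antagonist works at reduced CXCL13, and Ht31 also inhibits. Report both doses. Until then, record the question as unresolved.

6. **Verify the explanation.** It rests mainly on pharmacology in one T cell line, so check whether the PKA biosensor escapes inhibition at full CXCL13. If cells elongate with PKA demonstrably suppressed, investigate H89's other targets.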